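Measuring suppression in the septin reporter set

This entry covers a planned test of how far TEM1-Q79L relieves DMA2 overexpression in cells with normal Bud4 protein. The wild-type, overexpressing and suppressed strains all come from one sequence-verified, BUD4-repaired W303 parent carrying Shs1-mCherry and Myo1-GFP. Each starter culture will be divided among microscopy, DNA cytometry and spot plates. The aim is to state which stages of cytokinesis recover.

Run the experiment as designed and interpret the assays together. A false impression of complete rescue arises when movies of repaired cells are combined with cytometry of cells bearing W303's bud4 truncation. Here the same repaired cultures supply every assay, and normal Bud4 is the subject, so no extra strains are needed.

1. Grow the three starters in raffinose, so that galactose can induce promptly, and divide them.
2. Induce the microscopy portions for about 90 minutes, then take frames every 2 minutes for 2 hours at 30 °C. The two markers let you score septin loss and constriction independently.
3. Arrest the cytometry portions in G1, supply 1% galactose 30 minutes before release, and release into raffinose plus galactose at 30 °C. Synchrony makes separation visible as a renewed 1C peak.
4. Spot the remainder on galactose plates, because proliferation is a separate outcome.
5. Tabulate all four results. Where septin loss, constriction and growth recover without a normal 1C return, enter the result as partial rescue in cells with wild-type Bud4.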